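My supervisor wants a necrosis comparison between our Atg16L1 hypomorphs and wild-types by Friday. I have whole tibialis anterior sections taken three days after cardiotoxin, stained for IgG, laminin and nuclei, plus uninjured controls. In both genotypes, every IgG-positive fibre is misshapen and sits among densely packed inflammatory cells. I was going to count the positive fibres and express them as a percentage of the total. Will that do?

Yes, that will do. IgG counts can overstate death in autophagy-impaired muscle when uptake extends to normal-looking fibres with peripheral nuclei and no surrounding infiltrate, which may be leaky yet alive. All your positive fibres are misshapen and lie within infiltrate in both genotypes, so they already meet the description of necrosis.

Set the threshold from each genotype's uninjured controls, count blind across the whole section, and calculate 100 × IgG-positive fibres / all fibres. Compare genotypes using one value per mouse, and report it as percentage necrotic.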